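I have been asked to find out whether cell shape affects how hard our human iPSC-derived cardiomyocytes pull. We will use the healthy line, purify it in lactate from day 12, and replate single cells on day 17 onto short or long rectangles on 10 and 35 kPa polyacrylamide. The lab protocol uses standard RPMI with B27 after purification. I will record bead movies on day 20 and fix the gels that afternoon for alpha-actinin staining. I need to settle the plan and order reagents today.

My one hesitation is the return to glucose. It matters when single cells have to last for weeks on gels, because glucose-fed cells start out larger and stronger but then tend to weaken and die sooner, especially on stiff substrates. If I were following them to day 40, I would keep them in glucose-free lactate medium throughout.

These cells go into fixative on day 20, though, before that decline has time to develop. Standard glucose medium is adequate, and I will follow the lab protocol.

1. I will purify for about four days in glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate, then return to standard medium.
2. On day 17, I will replate with 5 µM Y-27632 and 5% KnockOut Serum Replacement, removing both after 24 hours. Each differentiation will supply every combination of shape and stiffness.
3. I will feed all groups the same medium every two days.
4. On day 20, I will pace at 1 Hz and record patterns that hold exactly one cell. I must check that each follows the stimulus, since cells on stiff gels can outrun it.
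5. I will save the positions so that I can match forces to stained images, and then fix the gels.
6. Because forces are roughly lognormal, I will compare shapes at each stiffness using geometric means, calculated as exp(mean(ln force)), and check that the batches agree.

I need only our normal allowance for empty patterns and unusable movies, as there are no later visits at which to lose cells. Labs have had mixed results with these media, so I will check attachment and beating on the first gels before committing the rest. My write-up will name the medium and limit its conclusions to day 20. The usual order can go in.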